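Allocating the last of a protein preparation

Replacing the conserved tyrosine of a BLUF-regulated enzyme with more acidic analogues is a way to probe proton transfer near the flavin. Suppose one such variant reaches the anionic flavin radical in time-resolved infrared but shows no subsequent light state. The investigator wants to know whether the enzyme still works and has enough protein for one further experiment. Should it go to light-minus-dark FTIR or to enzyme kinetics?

Kinetics is the better use of the protein, provided it includes both darkness and continuous blue light. Pulsed spectroscopy can miss a rare, long-lived state, and a difference spectrum omits whatever the light and dark samples share. Weak FTIR would thus seem to confirm inactivity while leaving the question open.

An apparently stalled variant can have near-wild-type catalytic efficiency. This occurs in vitro in the cyclase OaPAC bearing 2,3-difluorotyrosine at position 6, for reasons not yet established. In other BLUF enzymes it is a risk to test for.

Prepare six conditions at saturating substrate: variant, wild type and no enzyme, each illuminated and unilluminated. Measure initial rates and report the dark ones in absolute units. If the variant is active, vary substrate to obtain both kcat and KM, because a lower KM can conceal a loss of about half the turnover in their ratio.

Call the variant photoactive if light increases its rate, and constitutively active if it works equally in both conditions. If it matches the blank while wild type responds, report it as inactive to that detection limit under those conditions.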